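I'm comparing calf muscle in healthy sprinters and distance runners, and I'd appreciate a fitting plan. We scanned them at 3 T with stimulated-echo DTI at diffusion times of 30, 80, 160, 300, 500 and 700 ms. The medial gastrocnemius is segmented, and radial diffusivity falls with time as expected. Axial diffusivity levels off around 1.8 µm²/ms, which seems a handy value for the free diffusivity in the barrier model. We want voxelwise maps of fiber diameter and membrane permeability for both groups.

Your diameters will depend most on the free diffusivity, D0, and 1.8 µm²/ms is probably too high. Healthy leg muscle usually fits nearer 1.6. Given too large a value, the model explains the extra drop in radial diffusivity by shortening the membrane time scale τ and increasing the membrane density ζ. Diameter goes down and permeability goes up, and restricting τ leaves most of the diameter error in place.

1. Build one radial curve per athlete by averaging over the whole segmented muscle, and let all three parameters vary when you fit it.
2. Divide the resulting D0 by that athlete's mean axial diffusivity from 80 to 700 ms. You should get roughly 0.9. That expectation rests on model fits without tissue confirmation, so use your own cohort's ratio.
3. Multiply each athlete's axial mean by the cohort ratio, and lock D0 there. Don't shade it lower for safety, because a low D0 inflates diameter steeply.
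4. Confine τ to a window around the regional results, most likely 350–750 ms.
5. Draw 100 random dictionaries with 1,000 model curves apiece, using ζ between 0.1 and 3 and adding independent noise like that of your scans. For each voxel, find the best match in every dictionary and take the median. Diameter is a = 2√(D0·τ)/ζ.
6. Plot your histograms over those from parameters drawn with no fitting at all. Chance alone gives diameters mostly between 25 and 100 µm, so landing there proves nothing.
7. Shift D0 by ±10% and refit. If τ collects at its floor, D0 is probably too high, and if it collects at its ceiling, too low.
8. Check that the fits from step 1 support the same group difference, since smoother maps need not be more accurate.

Compare the runners on diameter, trusting rankings more than absolute sizes. Permeability is κ = √(D0/(4τ)), so a D0 of 1.6 and that window force it into 23–34 µm/s whatever the membranes are like.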